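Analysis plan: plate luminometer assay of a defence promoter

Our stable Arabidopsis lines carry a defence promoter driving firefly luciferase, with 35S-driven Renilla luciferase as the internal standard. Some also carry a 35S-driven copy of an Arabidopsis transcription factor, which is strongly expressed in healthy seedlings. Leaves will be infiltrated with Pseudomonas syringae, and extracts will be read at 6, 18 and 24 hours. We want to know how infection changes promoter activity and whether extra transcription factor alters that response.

We will measure both 35S products in the infected leaves before interpreting any firefly/Renilla ratio. Output from 35S can fall, hold steady or rise within about a day of infiltration. If Renilla halved, an unchanged promoter would appear to double its activity. The evidence is limited, and labs disagree for unknown reasons, so we must test our own constructs.

1. At all three reading times, we will harvest the infiltrated leaves and divide each ground sample among luminometry, RNA extraction and immunoblotting. The 6-hour harvest gets the same checks, because the onset of any change is unknown.

2. We will include an untreated baseline and time-matched mock leaves for wild type, the reporter-only background and at least two independent overexpressing lines. Any distant leaves will be analysed separately.

3. We will quantify transcript and protein for the factor and Renilla, using references shown to be stable during infection. Another 35S product cannot serve this purpose.

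4. For each product and time, we will calculate retention = infected transgenic level / mock transgenic level. If Renilla retention differs from 1 beyond replicate variation, we will report each luciferase separately against a validated reference.

5. For the factor, we will calculate overexpression = infected transgenic level / infected wild-type level, using assays that detect both native and introduced products. Infection may induce the native gene enough to erase the transcript advantage seen in seedlings.

6. If we add GUS staining to locate a change, we will score midvein, secondary veins and mesophyll separately from 0 to 4 and compare treatments within each tissue. Fluorometry will confirm the scores, since saturated staining can conceal a loss.

We will attribute effects to extra transcription factor only where and when its excess is verified. A fall in both luciferases will not be taken as evidence of promoter-specific repression.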